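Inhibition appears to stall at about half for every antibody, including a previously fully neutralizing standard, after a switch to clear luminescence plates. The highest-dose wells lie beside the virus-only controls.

Light from the virus-only wells is probably leaking into your highest-dose wells. Clear plastic lets luminescence spread, creating a false signal floor even when neutralization is complete.

Go back to opaque white plates, or grow cells in clear plates and transfer the lysate to solid white or black ones for reading. Leave an empty column beside the virus-only controls too.

To confirm, put bright lysate in one well of a clear plate and read its buffer-only neighbors. Signal that fades with distance is crosstalk. If the standard still stalls in opaque plates, check cell-only background and try fresh antibody and virus aliquots.

Rerun the affected plates, because their IC50s are unreliable too.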